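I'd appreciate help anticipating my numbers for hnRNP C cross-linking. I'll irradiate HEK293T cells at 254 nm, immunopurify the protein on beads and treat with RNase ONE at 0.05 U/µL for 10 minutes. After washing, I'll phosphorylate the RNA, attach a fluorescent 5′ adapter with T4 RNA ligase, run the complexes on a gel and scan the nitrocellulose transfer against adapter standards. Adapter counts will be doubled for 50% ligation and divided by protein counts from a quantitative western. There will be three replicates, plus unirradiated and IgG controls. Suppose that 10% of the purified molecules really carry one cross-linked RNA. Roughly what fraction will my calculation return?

For every 1,000 purified hnRNP C molecules, 100 carry an RNA. RNase ONE leaves 5′ hydroxyl ends, which the kinase converts to the phosphates that T4 RNA ligase needs. Each fragment has one 5′ end and can accept one adapter, so 50% ligation gives 50 adapters. Doubling restores 100, or 10% of the protein.

The main risk is that digestion leaves stubs too short for the kinase and ligase to reach. To halve the answer, it would have to lower overall ligation from the assumed 50% to 25%. However, this is a brief, limited digestion, and the bound protein obstructs the nuclease as well as the ligase, so cleavage should generally leave some flanking RNA. The ligase also needs very little accessible RNA on the phosphate-bearing side. Much harsher digestion could lose signal, but nothing here suggests a large loss beyond that already covered by the correction.

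A second concern is the denominator. Cross-linked, ligated protein migrates above free hnRNP C, so a western quantified only at the main band could miss it. Even omitting every cross-linked molecule would give 100 divided by 900, or about 11%, which hardly changes the result.

Finally, hnRNP C forms tetramers and could bring along RNA that is not covalently attached. The denaturing gel separates the subunits and releases that RNA, and free RNA and adapter are poorly retained on nitrocellulose. The unirradiated and IgG controls should show the remaining background to be small.

The calculation should return roughly 10%, or one RNA per ten purified proteins. Its accuracy will mostly follow the ligation correction: a true efficiency of 40% or 60% would give 8% or 12%. The scan should include the whole shifted smear, and the protein count should cover both C1 and C2.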